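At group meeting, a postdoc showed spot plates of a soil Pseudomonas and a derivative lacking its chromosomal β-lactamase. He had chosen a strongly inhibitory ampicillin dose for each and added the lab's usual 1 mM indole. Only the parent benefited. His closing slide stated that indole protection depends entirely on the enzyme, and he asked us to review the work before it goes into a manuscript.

The plates support only the statement that protection was not detected at 1 mM. Deleting a gene can move the protective indole range, and some sensitive mutants need more than their parent. Matching ampicillin inhibition does not address this.

He should plate both strains at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without their own ampicillin dose. Each concentration needs a separate enclosure and the same reading time. If nothing protects the mutant, he should add 0.05 mM, 2 mM if tolerated, and nearby ampicillin doses.

At each concentration, survival is the count with ampicillin divided by the count without it. Protection is log10 of that survival minus log10 of survival without indole. Stray colonies should be regrown free of both compounds and retested for stable resistance.

Repeatable protection anywhere would disprove complete dependence. A requirement within the tested range needs a flat curve at tolerated doses and rescue by complementation. Evidence for shifts is qualitative and largely from Pseudomonas aeruginosa, so he should look in both directions.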